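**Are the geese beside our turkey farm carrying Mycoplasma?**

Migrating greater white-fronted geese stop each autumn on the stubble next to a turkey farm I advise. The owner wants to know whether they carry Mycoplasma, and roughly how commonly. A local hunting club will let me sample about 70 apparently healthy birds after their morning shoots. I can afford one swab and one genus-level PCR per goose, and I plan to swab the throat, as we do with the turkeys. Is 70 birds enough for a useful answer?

**Best answer**

Seventy is enough for a rough estimate, but swab the cloaca. In apparently healthy white-fronted geese sampled after hunting, most birds are PCR-positive at the cloaca and almost none at the throat. Your plan would miss nearly all the carriers that cloacal swabs detect, and you could end up telling the owner that something common is rare. Sampling more throats would only make that misleading figure more precise.

Take one cloacal swab per goose, changing gloves between birds. Extract the DNA and run a genus-specific 16S rRNA PCR with extraction blanks and positive and negative controls. Divide the positive birds by the number with valid tests, and report this as detected carriage with a confidence interval, since swabbing may still miss some carriers. A genus-level positive does not by itself identify a species that harms turkeys.

The same advice holds for hunted taiga bean geese. For other species or live birds, you would swab both sites in the first 15–20 before choosing. For your whitefronts, a throat swab would add few or no carriers, so spend all 70 tests on cloacal swabs.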